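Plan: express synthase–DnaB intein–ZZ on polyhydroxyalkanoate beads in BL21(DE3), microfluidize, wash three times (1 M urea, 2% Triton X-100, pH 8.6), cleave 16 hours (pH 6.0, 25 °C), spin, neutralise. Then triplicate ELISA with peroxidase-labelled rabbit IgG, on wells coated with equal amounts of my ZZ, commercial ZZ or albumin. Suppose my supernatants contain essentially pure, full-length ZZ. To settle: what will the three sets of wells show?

The wells coated with my ZZ should give a strong peroxidase signal, broadly comparable to the commercial ZZ wells. The albumin wells should stay near background, and the triplicates should agree within ordinary pipetting and coating variation.

ZZ is two copies of an engineered protein A domain that binds the Fc region of IgG. Rabbit IgG is a good ligand, so the labelled antibody will be captured directly, whatever its antigen specificity. Albumin has no comparable binding site and reports only nonspecific sticking.

Pure and full-length does not automatically mean folded, so could the preparation leave ZZ inactive? That would require a treatment to unfold it and something to prevent it from refolding. Each Z domain is a small, stable three-helix bundle with no disulfides or cofactors, and it folds rapidly and independently. This is why it works as a fusion tag on so many partners, and the synthase and intein are left behind on the beads after cleavage anyway.

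The washes are mild for this protein. Urea at 1 M is well below the concentration needed to unfold it, Triton X-100 is a nonionic detergent that generally leaves soluble folds intact, and pH 8.6 is harmless. Sixteen hours at pH 6.0 and 25 °C is also gentle, considering that protein A ligands routinely tolerate repeated elution at about pH 3. The sample is neutralised before the assay, so binding takes place under suitable conditions. None of these steps gives a reason to expect lost activity.

With equal amounts coated, small differences between the two ZZ preparations could come from adsorption to the plastic or error in the protein measurement. The expected result is my ZZ ≈ commercial ZZ ≫ albumin, meaning that the bead route yields functional, IgG-binding ZZ.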